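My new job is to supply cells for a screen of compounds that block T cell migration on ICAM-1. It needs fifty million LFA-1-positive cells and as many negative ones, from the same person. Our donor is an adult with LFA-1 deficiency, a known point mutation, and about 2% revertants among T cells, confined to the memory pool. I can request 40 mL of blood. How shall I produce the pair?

These numbers mean that a tiny starting population has to found a large one. Cells can persist in the body, and carry a working gene, without having any divisions left. Such cells are diluted in a mixed culture, and stay few in a pure one.

The revertants look like a free source of positives, but I would recover perhaps a million at best. In the few patients described, they don't proliferate with CD3/CD28 or phytohemagglutinin, perhaps through terminal differentiation, although deficient cells grow well. A bulk culture would turn essentially negative, and sorted revertants would probably leave me far short of a screen.

I'll therefore build both arms from the deficient cells. I'll expand them with phytohemagglutinin and IL-2, and restain with enough events to confirm that the line is negative. Then I'll correct the mutation in one portion, which can restore LFA-1 expression, adhesion and migration, and sort and expand those positives. If we want to compare natural revertants, I'll reserve uncultured cells for a miniature assay, with nothing depending on their expansion.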